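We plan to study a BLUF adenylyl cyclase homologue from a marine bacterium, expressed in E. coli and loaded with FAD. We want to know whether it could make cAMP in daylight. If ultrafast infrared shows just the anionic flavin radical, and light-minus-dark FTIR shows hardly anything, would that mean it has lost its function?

Best answer: Your question concerns a level reached under lasting input, but your instruments report a jump per pulse and a contrast with the resting state. Tiny jumps can sum to a high level if decay is slow, and contrast is poor whenever the resting level is already high.

Daylight might gradually populate your homologue's signalling state, or some of it might be active at night. You could mistake a working enzyme for an evolutionary relic.

A modified BLUF cyclase can give both of those negatives and still have close to normal catalytic efficiency, probably for such reasons. Whether natural homologues do so needs checking. Measure cAMP production across an ATP series under continuous light of daylight intensity and in darkness, beside a known active cyclase. Take visible spectra too, as even a few nanometres of red shift would be encouraging, but run the assay whether or not the band moves.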